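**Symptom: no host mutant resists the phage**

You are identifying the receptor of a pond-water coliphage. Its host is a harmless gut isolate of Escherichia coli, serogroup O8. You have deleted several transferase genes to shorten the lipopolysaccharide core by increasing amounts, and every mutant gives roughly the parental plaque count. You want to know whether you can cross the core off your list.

**Possible cause:** Shortening the core also strips away O-antigen. That can uncover a protein receptor, so every mutant may plaque even if infection of the parent strictly requires a core sugar.

**Remedy:** Identify your core type and delete a side-branch transferase whose loss spares O-antigen, as waaB does in Salmonella Typhimurium. Verify a normal ladder by silver staining. Measure plating and adsorption on all strains, including those that plaque. Resistance that complementation reverses shows that the branch sugar is needed. Continued sensitivity clears only that sugar.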